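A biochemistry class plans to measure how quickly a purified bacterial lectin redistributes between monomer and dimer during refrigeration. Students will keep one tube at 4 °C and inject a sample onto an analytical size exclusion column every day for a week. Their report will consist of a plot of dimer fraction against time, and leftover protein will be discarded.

When is refrigerating such a protein a concern?

It matters when crystals are wanted. One bacterial protein reportedly gains dimer at 4 °C while losing its ability to crystallize, which argues for screening each peak fresh.

Does that concern apply to this class?

It does not. Change during refrigeration is the quantity being measured, and none of the lectin is destined for crystallization.

What should the students do?

They should record a starting trace, leave the tube at 4 °C, and plot dimer area divided by combined monomer and dimer area each day.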